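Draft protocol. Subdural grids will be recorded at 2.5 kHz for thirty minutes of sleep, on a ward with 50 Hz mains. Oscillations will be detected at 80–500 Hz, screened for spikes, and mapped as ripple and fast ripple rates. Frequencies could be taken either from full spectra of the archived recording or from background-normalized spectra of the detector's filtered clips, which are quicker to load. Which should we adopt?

Comments. The second option measures short events after removing everything outside the range used to select them. A short burst has wide spectral skirts, and a skirt alone can set off a detector. With the true maximum removed, the highest remaining point gets reported, and normalizing to background doesn't repair that.

On these grids, strong gamma bursts below 80 Hz would enter the ripple map, overstating rates wherever they occur. Use the archive, because an event found in the 80–500 Hz trace need not peak in that range.

1. Retrieve one unfiltered second centred on each event, using the filtered envelope only to time it.
2. Compute the Stockwell spectrum at the envelope maximum, and search from 60 to 500 Hz.
3. Confirm that a trough, sought between 40 Hz and the peak, separates it from slower activity.
4. Plot each patient's peaks. If they crowd at 60 Hz, lower both floors as line noise permits.
5. Map gamma (below 80 Hz) separately from ripples (80 to under 250 Hz) and fast ripples (250–500 Hz).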